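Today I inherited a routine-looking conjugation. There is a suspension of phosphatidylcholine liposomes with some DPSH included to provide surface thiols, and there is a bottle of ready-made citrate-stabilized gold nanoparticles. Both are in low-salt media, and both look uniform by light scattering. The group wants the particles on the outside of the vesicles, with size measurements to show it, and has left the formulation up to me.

Before relying on gold–sulfur chemistry, I need the surfaces to meet. Citrate gold is negative, DPSH's phosphate makes the liposomes negative too, and there is little salt to screen them. Combined as supplied, they would mostly stay separate. My first measurement is therefore zeta potential. If it is below zero, I will remake the vesicles from 65 parts DOPC, 25 parts cationic DOTAP and 10 parts DPSH by mass. Only after seeing a positive reading will I add them to stirring gold for two hours, adjusting the ratio to avoid aggregates.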